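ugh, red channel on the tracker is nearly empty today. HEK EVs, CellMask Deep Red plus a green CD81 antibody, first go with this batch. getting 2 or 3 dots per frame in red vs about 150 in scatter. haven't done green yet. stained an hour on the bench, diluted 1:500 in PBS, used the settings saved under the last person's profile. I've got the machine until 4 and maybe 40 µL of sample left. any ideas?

My best bet is the saved settings. Check that you're using the red laser (about 640 nm) and matching filter, then raise camera sensitivity until background just appears. Run far-red beads if available: no beads means settings or optics, while bright beads point to staining.

Test with your existing dilution. If dots appear when you advance fresh liquid and then fade, it's bleaching, so record short videos, fluorescence before scatter.

Otherwise, suspect weak staining. Start 5 µL now with fresh CellMask alone at around 5 µg/mL, 30 minutes at 37 °C in the dark, alongside a dye-only blank. Dilute just before reading. If that works but fails with the antibody included, try CellMask first and antibody afterwards. Some labels interfere when added together, though this pair may not.

Meanwhile, try green. A decent count means EVs are there. If both stay empty, the batch may be mostly non-EV particles, so save the rest for a CD81 western.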